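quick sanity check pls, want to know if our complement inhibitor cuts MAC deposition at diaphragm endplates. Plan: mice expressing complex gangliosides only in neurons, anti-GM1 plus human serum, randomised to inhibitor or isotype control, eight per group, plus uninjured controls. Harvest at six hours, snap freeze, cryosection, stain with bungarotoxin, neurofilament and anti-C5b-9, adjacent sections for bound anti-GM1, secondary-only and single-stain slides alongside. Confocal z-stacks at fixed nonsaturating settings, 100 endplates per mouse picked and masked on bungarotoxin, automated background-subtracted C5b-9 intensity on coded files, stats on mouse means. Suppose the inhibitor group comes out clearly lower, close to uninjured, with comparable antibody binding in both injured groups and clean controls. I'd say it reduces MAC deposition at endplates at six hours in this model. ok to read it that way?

What could lower the C5b-9 signal without the inhibitor reducing deposition? One candidate is that complement runs out. Human serum is a finite dose, and its activity may fall over hours, while MAC assembles within minutes once activation begins. However, both injured groups receive the same serum, and the isotype group's signal above uninjured shows that enough reached the diaphragm. The inhibitor might also be exhausted later, but that would not alter a claim made at six hours.

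Another candidate is loss of the target. Nerve terminals can internalise anti-ganglioside antibody quickly relative to this experiment, and less surface antibody would mean less complement activation. Comparable binding in adjacent sections argues against unequal delivery or clearance explaining a near-complete drop. Terminals can also disintegrate within hours and shed MAC, but that should mainly affect the unprotected group, shrinking the difference we see.

Then we have the geometry. With complex gangliosides restricted to neurons, injury is presynaptic, while bungarotoxin marks the muscle side. The cleft is roughly 50 to 100 nanometres wide, against confocal resolution of roughly 250 nanometres laterally and worse in depth, so the mask should capture much of the overlying terminal signal. Postsynaptic receptors should also persist when neurofilament is lost, which keeps the most damaged endplates in our sample. Fixed nonsaturating settings preserve intensity differences, and the staining controls address bleed-through and secondary binding.

Could the inhibitor simply hide the epitope? An inhibitor acting at or before C5 cleavage prevents the assembled complex from forming, and free drug should largely wash out during staining. Nothing described suggests that it binds deposited MAC and competes with detection, so that is a remote explanation.

I would go ahead as planned, and I'm fairly confident in your reading. Given those results, the risk of an artefact producing the difference is low, and you can say that the inhibitor reduces MAC deposition at diaphragm endplates at six hours in this model.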